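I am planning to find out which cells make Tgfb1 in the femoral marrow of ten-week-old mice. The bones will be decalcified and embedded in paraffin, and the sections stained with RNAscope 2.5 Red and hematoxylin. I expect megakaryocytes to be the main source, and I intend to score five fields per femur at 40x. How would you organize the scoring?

Most people would start by ticking off red cells in brightfield. In this preparation, that makes Tgfb1 look largely confined to megakaryocytes, because the signal in their neighbors is hard to see. The red product also fluoresces, and through a TRITC/Cy3 filter the same slide shows signal in most marrow cells.

Book a widefield fluorescence microscope, therefore, and add matched dapB and positive-control sections to your run. Capture each of your five fields first in brightfield and then in fluorescence, exposing long enough to reveal faint dots. Add a shorter exposure if megakaryocytes saturate. Image dapB with identical settings, and distrust diffuse signal or anything that also appears in green, since red cells and bone autofluoresce.

A reasonable way to begin scoring is to outline cells in brightfield, count their dots in fluorescence and choose a cutoff that fewer than 1% of dapB cells pass. Report intensity separately from percent positive. Enter "not detected" only for cells below that fluorescence cutoff, in tissue whose positive control confirms preserved RNA.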